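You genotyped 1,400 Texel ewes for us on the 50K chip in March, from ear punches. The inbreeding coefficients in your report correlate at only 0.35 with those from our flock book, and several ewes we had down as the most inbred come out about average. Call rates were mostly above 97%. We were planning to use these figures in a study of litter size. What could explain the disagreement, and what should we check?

The likeliest explanation is that the two figures measure different things. The flock book gives expected inbreeding from recorded ancestors, while the chip reflects what each ewe actually inherited. With a shallow pedigree or a narrow range of inbreeding, 0.35 is not alarming, but the highly inbred ewes coming out average deserve a closer look.

These are the causes to check, likeliest first.

1. The pedigree may be shallow or uneven. Missing ancestors count as unrelated, which understates inbreeding. Repeat the comparison in ewes with at least four complete generations, where agreement should improve.

2. Some recorded parents may be wrong. Mismothering or a wrong sire would readily explain your outliers. Compare genomic and pedigree relationships, and count opposing homozygotes in genotyped parent and offspring pairs, which should have almost none. Correct the pedigree where they fail.

3. Samples may have been mismatched, at collection or at our end. A ewe that matches neither side of her recorded family suggests a swap, whereas matching only her dam's side suggests a wrong sire. Check tags against tube numbers, and we should check the plate maps for clusters of mismatches.

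4. A few samples may be poor. Contamination adds heterozygosity and hides inbreeding, so see whether the discordant ewes are those below 97%. Exclude any below 95% or with unusually high heterozygosity.

5. The genomic measure may be unsuitable. We should confirm which one your report used, since those weighted by allele frequency can track pedigree poorly. The proportion of the genome in runs of homozygosity over about 4 Mb is a better comparison.

Start by sending us the pedigree and the tags of the 20 most discordant ewes. Fresh punches would settle any identities left in doubt.

If identities hold, use runs of homozygosity for the litter size study, allowing for age, flock, year, additive genetic merit and repeated records. Expect a fairly wide confidence interval with 1,400 ewes, so include every lambing.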